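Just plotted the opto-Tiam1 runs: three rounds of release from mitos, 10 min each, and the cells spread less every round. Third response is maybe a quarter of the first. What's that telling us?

Most likely the cells haven't recovered between rounds, although spreading alone can't separate that from a failing switch. Plot each cell's cytosolic Tiam1 fluorescence, corrected for bleaching, alongside absolute cell area in your existing movies, and look for these patterns:

1. If release is equal but each round starts from a larger area, the cells are running out of room or spare membrane to spread. Wait for area to return to baseline, or shorten stimulation to two or three minutes.

2. If release and starting area are both unchanged, the Rac pathway is probably adapting. Try 30 to 60 minutes of darkness between rounds to find the recovery time.

3. If cargo doesn't fully return to mitochondria, there is less to release next time. Remove stray light and check your LOV2 variant, since slow mutants can need tens of minutes. Look for clumps too, as plain TOM20-LOV2 can aggregate and recapture poorly even with fast LOV2. Inserting moxBFP flanked by coiled-coil linkers between TOM20 and LOV2 may help, though not in every cell, so judge adaptation only in cells that recapture.

4. If release weakens, mitochondria fragment or cells retract, suspect photodamage. Halve the blue dose, pulse it and image less often.

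For the next session, compare your current schedule with long rests, and add a dish imaged identically but first stimulated when round three would start. A weak response there points to imaging damage or stage conditions, so check temperature, CO2 and evaporation. If that dish responds well and release and recapture are steady across rounds, the decline is probably real biology. Meanwhile, compare conditions using first responses only.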